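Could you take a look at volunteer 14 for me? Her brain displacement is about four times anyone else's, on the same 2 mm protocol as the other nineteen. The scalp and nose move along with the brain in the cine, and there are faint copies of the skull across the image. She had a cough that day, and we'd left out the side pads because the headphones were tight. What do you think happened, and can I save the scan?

From your description, she almost certainly moved her head, helped by the cough and missing pads. Brain pulsation would not carry the nose and scalp along, and the skull copies are ghosts from movement during acquisition. The scan probably cannot be saved for measurement, because registration can align frames but cannot remove ghosts.

1. Try rigidly registering every phase to one reference, using the skull and scalp with the brain masked out, then rerun the tracking.
2. Keep the result only if the ghosts spare your regions, residual skull motion matches the other nineteen, and the brainstem shows a normal systolic waveform. A plausible amplitude alone is not enough. Apply the same correction to everyone and report results with and without her.
3. If the raw data were saved, rejecting corrupted beats and reconstructing again may work for a few isolated coughs. Ask soon, as raw data get overwritten.
4. Otherwise, rescan once the cough has gone, which is my preference anyway. Use earplugs with slim headphones or thin pads, keeping adequate hearing protection, and add tape across the forehead.

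If she cannot return, exclude her for visible motion artefact and apply that criterion to all twenty. In future, play the cine before each volunteer leaves the table, so you can repeat it immediately.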